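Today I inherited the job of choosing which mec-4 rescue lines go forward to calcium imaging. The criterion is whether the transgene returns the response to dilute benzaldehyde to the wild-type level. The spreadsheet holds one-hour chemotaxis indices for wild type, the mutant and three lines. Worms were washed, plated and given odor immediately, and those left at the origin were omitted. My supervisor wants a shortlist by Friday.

Any ranking depends on the gap between mutant and wild type, and I cannot yet trust even its direction. Washed mec-4 worms spend around 15 minutes in clumps, so they probably met an aged gradient. Omitting the origin did nothing for those that left late. A transgene that merely stopped the clumping could look as though it changed olfaction, and a real enhancement in the mutant could be hidden.

I need to repeat this before choosing. All five genotypes will sit on odorless, azide-free plates for 15 minutes, or longer for all if a pilot shows lingering clumps. Next come 1 µL of benzaldehyde dilution and, opposite it, 1 µL of solvent. Each spot gets 1 µL of 1 M azide 5 minutes later. After 2.5 hours at 20°C, I will count paralyzed worms in matching fields, take (odor − control) / (odor + control), and log the proportion trapped.

I have no measured size for the bias, so I cannot adjust the old spreadsheet. I will shortlist lines whose new indices return to wild type, whether that means rising or falling.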